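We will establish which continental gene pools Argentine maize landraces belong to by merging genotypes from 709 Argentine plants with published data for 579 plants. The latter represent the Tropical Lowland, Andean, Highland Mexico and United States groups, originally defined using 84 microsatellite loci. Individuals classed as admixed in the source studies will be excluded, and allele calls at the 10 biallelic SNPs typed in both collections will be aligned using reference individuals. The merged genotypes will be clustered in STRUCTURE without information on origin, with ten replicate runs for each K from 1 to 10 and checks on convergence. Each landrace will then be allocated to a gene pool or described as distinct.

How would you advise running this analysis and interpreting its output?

If the allocations proved wrong despite aligned alleles and converged runs, the unchecked step would be the change of markers. The groups were defined with 84 multiallelic loci, whereas ten biallelic SNPs supply only ten independent allele frequencies. Convergence shows reproducibility, and cannot show that these loci distinguish the groups.

The shortfall is probably large. Assuming FST of roughly 0.05 to 0.10, ten ordinary SNPs would misassign roughly one plant in five between just two groups, even with known frequencies. Discovering four groups without labels is much harder. Specially selected, nearly diagnostic SNPs could work, but nothing indicates such selection. Pooling plants within landraces reduces sampling noise without overcoming drift at so few loci.

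The likeliest output is a few blurred clusters, with real pools merged and apparent admixture even among the references. Abundant Argentine samples could also pull clusters towards themselves, falsely suggesting distinctness.

The references should therefore first be clustered alone on these SNPs and tested by leave-one-out assignment. If the four groups are not recovered, as expected, no landrace should be allocated or called distinct. Both collections then need a shared panel of dozens of the original microsatellites or hundreds of SNPs, analysed with balanced sampling.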